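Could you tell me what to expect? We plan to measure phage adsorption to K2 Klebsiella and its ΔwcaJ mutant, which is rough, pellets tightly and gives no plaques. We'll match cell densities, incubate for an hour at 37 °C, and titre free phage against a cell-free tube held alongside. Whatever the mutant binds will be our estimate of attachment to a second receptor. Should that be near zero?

Phage decay would be most people's worry, but your cell-free tube accounts for that. I'm more interested in a deletion being treated as complete removal on appearance alone. Disabled systems often keep a little output, enough for one test though too little for another. The "kinase-dead" K78I form of the enzyme LKB1 fails to slow tumour growth yet can restore gene expression, probably through leftover activity, so that function falsely seems not to need catalysis.

Your colonies show only that bulk capsule is gone, and a phage given an hour may need much less. You would then credit a second receptor with binding that belongs to polysaccharide.

So don't count on zero. A rough, plaque-resistant mutant, even ΔwcaJ, can keep high-molecular-weight polysaccharide and adsorb most of the phage within an hour, while equally rough mutants bind almost none. The polymer is probably responsible, but results differ between labs, so check your strain.

Add at least one different capsule mutant, and sample at both 10 and 60 minutes. Extract polysaccharide from about 10⁹ CFU of each strain, run 12% SDS-PAGE, and stain with alcian blue, looking above 250 kDa. If binding climbs only in mutants with that material, suspect residual capsule, and test its identity with K2 antiserum before proposing another receptor.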